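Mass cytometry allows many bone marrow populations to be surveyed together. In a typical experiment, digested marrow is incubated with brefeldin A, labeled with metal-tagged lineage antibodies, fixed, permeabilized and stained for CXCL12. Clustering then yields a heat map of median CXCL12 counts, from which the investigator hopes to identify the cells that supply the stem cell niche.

The instrument counts metal from the whole cell, so clusters that collect CXCL12 externally can resemble those that synthesize it. Neither secretion blockade nor an isotype resolves this. Run a parallel aliquot that receives the same CXCL12 antibody, at the same concentration, while intact and cold. For each cluster, subtract this surface signal from the permeabilized total, using untransformed, background-corrected medians. The difference only approximates internal protein, and the extent of capture must be measured in each tissue. Label a cluster a supplier only when its transcript data support that internal signal.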